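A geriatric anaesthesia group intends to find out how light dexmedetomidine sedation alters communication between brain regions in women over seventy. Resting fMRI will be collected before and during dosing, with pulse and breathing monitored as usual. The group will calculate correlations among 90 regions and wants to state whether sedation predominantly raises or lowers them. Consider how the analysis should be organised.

1. What is the usual approach, and where does it fall short?

One conventional nuisance regression is run, which conceals any dependence on cleaning. In healthy men starting ketamine during EEG/fMRI, mostly increased connectivity becomes mostly decreased after independent component analysis (ICA) denoising. That may not carry over to these women, but dexmedetomidine alters physiology, so it needs checking.

2. Which models should the group fit?

It should fit its usual model, that model plus ICA noise regressors chosen by a classifier such as FIX, and that model plus matching surrogates. Each surrogate is made by phase-randomising one noise regressor until their correlation falls below 0.1. All models retain 24 motion terms and 0.01 Hz high-pass filtering.

3. How do the results determine the report?

Compare the proportions of significant increases and decreases. Agreement permits a directional claim. Matching shifts with ICA and surrogates suggest nonspecific signal loss, while an ICA-only shift implicates what was removed, whether artefact or neural activity. Given disagreement, report the results together and say that cleaning determines the direction.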